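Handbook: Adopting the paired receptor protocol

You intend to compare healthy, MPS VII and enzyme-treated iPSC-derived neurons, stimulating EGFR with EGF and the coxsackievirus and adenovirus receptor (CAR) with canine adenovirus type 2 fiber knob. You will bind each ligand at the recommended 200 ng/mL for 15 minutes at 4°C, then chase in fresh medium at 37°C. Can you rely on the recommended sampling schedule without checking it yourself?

No. These conditions work in progenitors and are only a starting point for neurons.

1. Try healthy neurons first, blotting EGFR at 0, 0.5, 4 and 24 hours and CAR at 0, 0.5 and 2 hours. Include unstimulated wells to show that loss requires ligand.
2. Look for clear loss of both, expecting over half for CAR. Otherwise adjust the timing, because sampling too early can mimic a defect.
3. Once that control works, run both receptors in all three groups, since EGFR alone can miss a defect and its rescue.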